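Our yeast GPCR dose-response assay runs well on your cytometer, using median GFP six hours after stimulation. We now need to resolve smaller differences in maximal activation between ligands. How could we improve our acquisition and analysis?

I'd put most of the effort into replication and normalization, because with a few thousand cells per well, variation between cultures and days usually outweighs uncertainty in the median.

Run all ligands side by side from the same culture, with a reference full agonist and vehicle on every plate. Start with triplicate wells in randomized positions on four separate days. Include at least three concentrations on each plateau and match the solvent throughout. Stop all wells at the same elapsed time with cycloheximide, around 100 µg/mL, and allow a consistent hour or so for GFP maturation, so that reading order doesn't affect induction.

Collect 10,000 to 20,000 singlets at a low, steady flow rate, with fixed gain and the brightest cells well inside the linear range. Run beads each session and use one gating template. Pathway activation can change cell size and shape, so keep scatter gates generous. It can also raise GFP per cell up to a few fold regardless of promoter, even in far1Δ strains. This boost grows with activation, so raw GFP can still rank ligands but may exaggerate differences in promoter activity. Divide GFP by side scatter after subtracting the autofluorescence of identically treated reporter-free cells, and report both raw and corrected results. The correction is approximate, so check that it flattens the response of a matched PGK1-GFP strain. An integrated constitutive red protein, which should share the boost, gives a better per-cell reference if you can rebuild the strain. If histograms are bimodal, report the responding fraction and its intensity separately.

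Subtract the vehicle median, fit a four-parameter logistic curve for each ligand on each day, and express its maximum as a percentage of that plate's reference. Compare ligands paired by day, with confidence intervals and days as your replicates. For planning, detecting a difference equal to the standard deviation of the paired differences takes about ten experiments, while one twice that size takes four or five.

If several ligands still share the same maximum, the pathway may be saturating, which lets partial agonists look full. Try reading at three or four hours in case the reporter is leveling off. Otherwise, lower receptor expression with a weaker promoter, since removing receptor reserve can reveal efficacy differences that more replicates never will.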